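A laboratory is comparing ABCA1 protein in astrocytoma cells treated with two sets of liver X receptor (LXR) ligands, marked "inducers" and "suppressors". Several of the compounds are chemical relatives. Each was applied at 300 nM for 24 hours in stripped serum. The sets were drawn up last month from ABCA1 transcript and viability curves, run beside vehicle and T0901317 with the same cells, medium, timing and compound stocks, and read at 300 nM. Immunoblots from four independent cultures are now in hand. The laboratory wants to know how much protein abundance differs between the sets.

A hasty assessment would reject these sets because related LXR ligands can act in opposite directions, and would spend weeks sorting compounds that have already been sorted properly.

That concern applies when membership rests on a published label, a shared scaffold or behaviour in another system. BE1218, for example, has been called an inverse agonist, yet it can partially activate an astrocytoma ABCA1 reporter that its relatives GSK2033 and SR9238 suppress. The evidence for this is limited, but averaging the three without checking could hide opposing effects.

Here, membership came from the measured response of ABCA1 itself, in the same cells and medium, at the working concentration and exposure time. Viability was recorded as well. The sets can stand, and the ordinary analysis follows.

1. Confirm that the bands lie within the linear range of detection, and subtract the local background.
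2. Divide each ABCA1 signal by the total protein signal for its lane.
3. Divide that value by the corresponding vehicle value from the same culture and blot, and take the base-2 logarithm.
4. Average any technical replicates for each compound. Then average the compounds within each set, separately for each culture.
5. Subtract the suppressor mean from the inducer mean in each culture, which gives four paired differences.
6. Calculate the mean difference and its 95% confidence interval. With four cultures, this is the mean ± 3.18 × s/√4, where s is the standard deviation of the differences.
7. Raise 2 to the power of the mean and of each limit to express them as fold differences. Plot the individual compounds beside the summary.

The result describes these compounds under these conditions. The sets would need another look if the laboratory changed the cells, medium, dose or target gene, but the present comparison requires no further classification.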